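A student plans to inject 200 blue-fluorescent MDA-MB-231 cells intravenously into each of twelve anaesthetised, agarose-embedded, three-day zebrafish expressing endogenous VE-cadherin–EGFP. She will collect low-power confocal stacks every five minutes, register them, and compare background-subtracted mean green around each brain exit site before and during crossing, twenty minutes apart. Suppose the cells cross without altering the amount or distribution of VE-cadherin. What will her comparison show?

Let's ask what differs between our two measurements besides the crossing. The second is always later, so photobleaching won't cancel, and subtracting background won't correct it. But twenty minutes adds only four stacks. To lose 10% in that interval, we would need about 2.6% bleaching per stack, which would remove roughly 70% of the signal over four hours. That would be conspicuous and is unlikely with EGFP at low power. At a rough few tenths of a percent per stack, we lose only 1–2%. Embedding and registration should similarly keep drift small, provided the vessel stays within the stack.

We also have a cancer cell changing position. Could it add green signal or move junctions out of our region? A blue fluorophore is barely excited by the 488 nm line, so sequential acquisition should leave little bleed-through. The arrested cell is also already at the site in the earlier image, and a single cell absorbs very little light. Small movements of the wall may add scatter, but a region spanning the exit site should retain essentially the same junctional signal.

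So we expect mean green during crossing to be about the same as before, with a ratio near one and perhaps a slight downward drift. There should be no appreciable local loss of VE-cadherin signal. She can confirm this by measuring a nearby uninvolved vessel at similar depth in the same stacks, which should show the same small change.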